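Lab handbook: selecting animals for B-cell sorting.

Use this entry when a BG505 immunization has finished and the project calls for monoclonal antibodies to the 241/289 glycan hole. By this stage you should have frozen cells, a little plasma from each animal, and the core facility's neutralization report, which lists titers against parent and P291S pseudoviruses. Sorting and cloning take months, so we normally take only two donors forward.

The customary shortcut is to pick the animals whose titers fall furthest on P291S. However, that substitution also defeats antibodies against the adjacent C3/V4 surface, so you could spend those months cloning the wrong specificity.

1. Request S241N, P291S and T465N as separate viruses beside the parent. A combined 241/289 virus presumably carries the same ambiguity as P291S.
2. Add single glycan removals at 339, 363 and 392, and alterations at 357–360 and 396, to expose neighboring responses. With limited plasma, keep all three knock-ins, 339 and 357–360.
3. Include established hole antibodies, which should neutralize most C3/V4 mutants, and a broadly neutralizing antibody to reveal general shifts in sensitivity.
4. Express each mutant ID50 as a percentage of the parent ID50. Treat under 50% as reduced, using a lower threshold if replicates differ almost twofold.
5. Prefer donors reduced on S241N and largely unchanged on C3/V4 mutants. This combination matters most. Donors reduced on both may have mixed responses, so record each and hold them in reserve.
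6. Classify the remainder so they are not mistaken for hole donors. Reduction at 357–360 or 396 is simply "C3-region," since both C3 epitopes use these positions. Added 339/392 dependence with S241N intact suggests guinea pig-type C3/V4. Added T465N reduction with 241 and 289 tolerated suggests C3/465. T465N also affects some V1 and interface antibodies and may not separate the C3 sites. Reduction on P291S alone remains unresolved.
7. Verify glycan dependence with separate asparagine and serine/threonine mutants, since both should escape. Check whether the candidate residues sensitize a related resistant pseudovirus.
8. Image the first cloned Fabs on trimer against references, because S241N also blocks some fusion-peptide antibodies. Two-way competition is only supporting evidence, as blocking can occur without overlap.

Evidence on how often the shortcut fails is thin, so record whether each footprint matches its donor's plasma assignment.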